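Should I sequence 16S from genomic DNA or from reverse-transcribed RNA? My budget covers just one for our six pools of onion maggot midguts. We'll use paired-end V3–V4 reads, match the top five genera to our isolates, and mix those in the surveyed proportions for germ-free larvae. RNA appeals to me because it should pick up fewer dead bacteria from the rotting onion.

What decides this is that your survey will double as a head count. A marker can be good evidence of life and still count badly, because some individuals carry far more of it than others. Ribosomal RNA is such a marker, varying with both taxon and growth state. It can exaggerate your top genus, push other major members nearly out of sight, or favour another taxon entirely, and you would pipette that distortion into the inoculum.

For onion maggots, ratios can matter as much as membership. One set of strains can support larvae when mixed from DNA figures, yet drop survival below germ-free levels when mixed from RNA figures. Why it does harm is unknown.

Choose DNA, with a bead-beating extraction. Rescale the five mean abundances to total 100%, and add members if the leader then far exceeds its range across your pools. Equalize viable densities in nutrient-free buffer before mixing by volume.

DNA does keep its dead-cell and copy-number biases, and not every lab finds the same pattern. Confirm your mixture by comparing larval survival and weight with natural-community and germ-free controls, counting each dish as one replicate.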